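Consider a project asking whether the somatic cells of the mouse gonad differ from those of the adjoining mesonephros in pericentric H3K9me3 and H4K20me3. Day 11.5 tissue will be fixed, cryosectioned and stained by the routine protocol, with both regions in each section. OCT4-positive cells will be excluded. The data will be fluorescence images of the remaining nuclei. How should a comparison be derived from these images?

Begin with what a pixel records. As a simple model, write measured intensity as I = B + kM, where B is background, M is the amount of mark, and k covers how well preparation, staining and imaging turn that amount into signal.

Subtracting background leaves kM. The ratio between two cell populations is therefore the ratio of their mark levels multiplied by the ratio of their k values. Reading it as a biological difference requires the preparation to reveal the mark adequately in both.

That requirement fails for day 11.5 germ cells. In routine sections their pericentric signal fades or disappears, although both marks remain at reduced levels and nearby somatic cells stain normally. A question about those cells would need a 30-minute post-fix at 37 °C compared with the short one, followed by nuclear spreads.

Here, however, every OCT4-positive cell is excluded. Both sides of the ratio are somatic, and somatic cells keep their normal pericentric signal with routine fixation. Sharing a section also gives the two regions the same handling. The ordinary calculation follows.

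1. Fix the dissected tissue for three hours in ice-cold 4% paraformaldehyde and cut cryosections.
2. Remove the embedding medium and post-fix for the usual 10 minutes at room temperature.
3. Stain for each mark together with OCT4 and DAPI, and image both regions at identical, unsaturated settings.
4. Discard OCT4-positive nuclei and outline the DAPI-dense regions in the rest.
5. Measure mean intensity within those outlines and subtract background.
6. For each embryo, calculate R = corrected gonadal mean / corrected mesonephric mean.
7. Summarise R across embryos, since nuclei from one embryo are not independent replicates.

A ratio consistently above or below one indicates a regional difference in staining. No conclusion rests on a negative germ cell, so use the routine sections as planned.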